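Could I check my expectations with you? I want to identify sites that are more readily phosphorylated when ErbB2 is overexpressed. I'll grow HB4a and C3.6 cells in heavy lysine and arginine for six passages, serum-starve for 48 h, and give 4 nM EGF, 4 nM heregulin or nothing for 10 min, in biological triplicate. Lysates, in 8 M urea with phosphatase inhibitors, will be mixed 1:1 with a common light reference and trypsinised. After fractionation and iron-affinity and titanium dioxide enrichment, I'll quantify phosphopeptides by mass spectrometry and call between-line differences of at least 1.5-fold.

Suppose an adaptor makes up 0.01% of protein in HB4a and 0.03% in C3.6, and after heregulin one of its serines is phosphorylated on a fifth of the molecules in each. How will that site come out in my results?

Each heavy-to-light ratio measures how much of a phosphopeptide is present relative to your reference. Dividing one line's ratio by the other's cancels the reference, leaving phosphopeptide per unit of total protein. That depends on both the amount of adaptor and the fraction phosphorylated, so I need to see whether abundance alone could cross your threshold.

In HB4a, a fifth of 0.01% is 0.002%. In C3.6, a fifth of 0.03% is 0.006%. So the site will come out about threefold higher in C3.6, comfortably past 1.5-fold, and your triplicates should agree. You would call it a hit even though it is phosphorylated to the same extent in both lines.

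I'd keep some of each mixed digest before enrichment, quantify the adaptor from its unmodified peptides, and divide the site ratio by the protein ratio. Here that gives three divided by three, or no change. C3.6 does contain more phosphorylated adaptor, which could matter for signalling, but this result doesn't show that the serine is more readily phosphorylated.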